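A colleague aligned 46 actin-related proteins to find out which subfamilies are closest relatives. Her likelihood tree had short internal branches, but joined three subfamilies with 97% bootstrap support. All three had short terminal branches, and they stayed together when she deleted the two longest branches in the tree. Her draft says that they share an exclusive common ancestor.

Most people would delete the longest branches too, but moderately fast lineages can still attract each other, leaving slow ones grouped by ancestral residues. She should rank divergence without her tree. Count unique substitutions at nearly invariant columns, and record where 100 random sequences, added singly, attach under parsimony. Remove lineages attracting at least 5% and repeat for about four rounds, since extremes mask moderate divergence. If her three subfamilies consistently rank slowest, she should report the clade as indistinguishable from artifact, although it could still be real.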